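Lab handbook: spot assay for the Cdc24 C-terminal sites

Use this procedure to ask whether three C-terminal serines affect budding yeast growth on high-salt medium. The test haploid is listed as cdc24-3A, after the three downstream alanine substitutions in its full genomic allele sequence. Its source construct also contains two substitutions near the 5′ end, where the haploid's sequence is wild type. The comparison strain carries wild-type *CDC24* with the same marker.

1. Match the tube to the cdc24-3A record. Integrated multisite *CDC24* alleles can lack one or both of their two most 5′ substitutions despite correct marker exchange and PCR, which misleads anyone who assigns the construct's genotype to the strain. This haploid is named from its own sequence, so that problem does not arise.

2. Use the strain as it stands. All three substitutions under study are confirmed, and the question makes no claim about the 5′ sites. Rebuilding it or moving to a plasmid would add nothing to this comparison.

3. Grow both strains to exponential phase and adjust them to equal density, so that differences between spots reflect growth and not the starting inoculum.

4. Spot matching serial dilutions on ordinary and high-salt plates, with both strains on each plate. The ordinary plate separates general slow growth from salt sensitivity.

5. Repeat with independent cultures to check reproducibility, and report the outcome as the phenotype of the three C-terminal substitutions.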